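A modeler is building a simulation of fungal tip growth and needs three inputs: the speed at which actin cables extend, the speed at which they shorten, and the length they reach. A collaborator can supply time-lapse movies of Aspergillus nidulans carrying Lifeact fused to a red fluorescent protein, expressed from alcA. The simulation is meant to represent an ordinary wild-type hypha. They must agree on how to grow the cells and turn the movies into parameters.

Begin with the origin of the image. A cable is visible because Lifeact binds it, and bound Lifeact also stabilizes it. Brightness and distortion therefore rise together, and averaging more cables cannot remove the bias. The best estimate comes from the least Lifeact that permits tracking.

Next consider what sets that amount. Threonine induces alcA strongly, producing swollen tips and stable meshes. Glucose at 0.1% or above represses it until little can be seen. Glycerol, which merely derepresses it, seems the natural compromise. Yet with Lifeact-GFP it still makes extension about six times too slow and cables about three times too long, in colonies of normal size.

The useful level must thus lie between glycerol and full repression. Opposing the inducer with a trace of repressor reaches it: **2% threonine plus 0.01% glucose** in minimal medium keeps cables visible and recovers most of their dynamics. The procedure follows.

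1. Because the recipe rests on scant evidence with GFP, calibrate the red fusion using several accurately prepared glucose concentrations around 0.01% in the final chambers. Retain the dimmest usable one.
2. Because cells consume glucose, hold inoculum, volume and duration fixed. Incubate overnight at 28°C and record in that same medium.
3. Because a cable grows for only seconds, sample every 100–200 ms for 30–60 s.
4. Because leaving the focal plane mimics shortening, measure only cables that stay in focus. Compute v = |L₂ − L₁| / (t₂ − t₁), where L is length at time t, separately for extension and shortening. Take final length just before disassembly.
5. Expect normally shaped tips, v near 0.4–0.6 µm/s and lengths near 2–5 µm. Meshes or v around 0.1 µm/s imply surplus probe, so use a little more glucose.
6. Because Lifeact affects cables whichever marker reveals them, estimate any leftover bias from a separate alcA-GFP-tropomyosin strain. Grow it on 2% glycerol, where that protein is at about its native level.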